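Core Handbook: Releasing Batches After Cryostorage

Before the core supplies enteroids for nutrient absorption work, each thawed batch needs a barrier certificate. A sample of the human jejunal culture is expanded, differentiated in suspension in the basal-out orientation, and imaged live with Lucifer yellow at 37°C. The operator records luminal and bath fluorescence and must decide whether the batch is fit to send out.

1. Verify orientation by ZO-1 or actin staining. Inward-facing pumps, probably BCRP, can concentrate this dye in healthy lumens, so rejecting bright enteroids would discard good batches.
2. Pilot each new line for accumulation. The supporting evidence is sparse, and experience elsewhere is mixed.
3. Count small, round, thin-walled structures separately, because their barrier may be immature.
4. Load with 100 µM dye at 37°C for about 30 minutes, or until the signal plateaus, to establish a stable baseline.
5. Follow about 40 enteroids for 90 minutes, keeping calcium in the medium because junctions need it. Divide each lumen-to-bath ratio by its post-loading value. Results near one indicate retention, which is the basis of the certificate.
6. Add EDTA beyond the divalent cation concentration and image after 30 minutes. A steep decline shows that junctions were holding the dye.
7. Certify the proportion that loaded, retained and released, using a cutoff between untreated and EDTA values. Investigate persistently dark lumens, since poor transport and leakage look alike.
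8. Recheck borderline batches after washing out the bath dye, because ongoing pumping can offset slow loss.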